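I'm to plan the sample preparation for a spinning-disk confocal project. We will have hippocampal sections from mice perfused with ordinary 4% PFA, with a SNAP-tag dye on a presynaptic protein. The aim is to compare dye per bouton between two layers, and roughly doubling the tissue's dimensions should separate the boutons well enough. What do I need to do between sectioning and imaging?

I'd normally schedule a digestion, but with the right gel that is a needless step. Lightly anchored mouse brain swells about twofold in it, with no visible cracks and no protease or hot SDS.

I'll give the sections an hour in PBS with 0.033 mg/ml acryloyl-X. Next they shake on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. An hour at 37°C sets the gel, and three hour-long washes in pure water expand it.

Labs don't all see the same thing, though. With more acrylate, crosslinker and anchor, undigested brain typically cracks or warps in water.

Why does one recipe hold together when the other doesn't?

The cause is unknown, so I won't swap any ingredients. I'll compare a spare section's landmarks before and after, look for damage, and confirm that our spinning disk separates boutons, since the established readout is Airyscan. If the section is intact, evenly doubled and measurable, I'm skipping digestion.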